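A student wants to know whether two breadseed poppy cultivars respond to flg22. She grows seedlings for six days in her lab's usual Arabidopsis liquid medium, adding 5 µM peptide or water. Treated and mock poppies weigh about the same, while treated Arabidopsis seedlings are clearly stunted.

**Are these cultivars insensitive?**
She cannot tell yet. Arabidopsis medium usually contains 1% sucrose, which can hide growth inhibition in responsive poppies.

**What does the Arabidopsis result establish?**
It shows that the peptide is active. Arabidopsis responds despite sucrose, so it cannot show that the medium suits poppy.

**What should she do next?**
She should repeat the treatment in sucrose-free liquid MS. Because evidence for the sugar effect is limited, she should also run mock and flg22 wells with 1% sucrose, handled identically. Inhibition appearing only without sugar implicates the medium.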